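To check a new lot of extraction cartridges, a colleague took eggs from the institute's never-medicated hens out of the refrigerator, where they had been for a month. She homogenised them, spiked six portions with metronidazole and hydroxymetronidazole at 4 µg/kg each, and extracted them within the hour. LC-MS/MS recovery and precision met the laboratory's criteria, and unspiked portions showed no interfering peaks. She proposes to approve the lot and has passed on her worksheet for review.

The compounds entered this egg less than an hour before extraction. During their month in the refrigerator, the eggs were simply blank matrix and had no residues to lose.

The same month would matter for eggs from dosed hens. At 4 °C, roughly three fifths of the metronidazole and three quarters of the hydroxymetronidazole may disappear in that time. Such eggs should be frozen at −20 °C on arrival, or else measured with a method and calibration range chosen for what will remain. A fresh spike would not expose that loss.

Her question is only whether the cartridges recover a known amount from egg, and a fresh spike answers it. The right reference value is the full 4 µg/kg. Percentage recovery is therefore the measured concentration divided by 4 µg/kg and multiplied by 100, with no allowance for storage. Since the blanks are clean and both recovery and precision pass, she should record the lot number and the eggs' storage history, then approve the cartridges as proposed.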